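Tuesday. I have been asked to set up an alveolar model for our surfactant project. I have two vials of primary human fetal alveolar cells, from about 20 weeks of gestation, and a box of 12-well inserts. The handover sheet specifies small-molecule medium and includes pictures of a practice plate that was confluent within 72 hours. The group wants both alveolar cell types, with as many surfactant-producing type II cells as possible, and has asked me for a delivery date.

Most people would drain the tops as soon as the layer closed, since air encourages surfactant production. But at 72 hours I will mostly have a type I-like sheet. The type II cells gather on top of it later, and more of them appear if it stays covered. I need to grow that population before asking it to mature.

I will coat the inserts with growth factor-reduced Matrigel and seed 50,000–60,000 cells/cm². The medium will contain CHIR99021, SB431542, Y-27632, Noggin, FGF-7, FGF-10, and Jagged-1 peptide throughout, changed every two to three days. I cannot substitute the supplier's standard medium, in which these cells tend to turn spindly within a week.

The decision that matters most is to leave liquid in both chambers until day 14, however finished the plate looks. By then I can hope for about a tenth of the cells to be type II. Waiting a third week risks a decline. I will remove the apical medium on day 14 and deliver on days 21–28. If the group is pressed, a week under medium and a week in air is workable.

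These dates have little independent confirmation, so I should check our lot first. I will stain submerged inserts on days 3, 7, 14, and 21, calculate 100 × HTII-280+ cells / total nuclei, and set the lift at the plateau. Counts per area will tell me whether a rising percentage merely reflects other cells dying. HTI-56 will mark type I cells. I won't count by SP-B or pro-SP-C, since nearly everything expresses them during expansion.

Finally, I will image junctions and measure phosphatidylcholine, keeping early-lifted and never-lifted inserts of the same age to distinguish air from aging. Any claim about secretion will need apical washes as well as homogenates.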